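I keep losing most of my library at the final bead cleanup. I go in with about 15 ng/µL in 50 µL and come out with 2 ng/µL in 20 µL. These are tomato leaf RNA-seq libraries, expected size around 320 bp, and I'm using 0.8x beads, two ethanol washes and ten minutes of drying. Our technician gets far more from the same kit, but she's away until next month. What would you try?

I'd shorten the drying first. Ten minutes can leave a small pellet cracked and hard to elute. After the second wash, spin briefly, return the tube to the magnet, remove the last ethanol with a P10 and dry for about two minutes, just until the shine goes. Add 22 µL of 10 mM Tris, pH 8, off the magnet, pipette until no clumps remain and wait five minutes before magnetizing and collecting 20 µL.

You're recovering only about 5% (40 of 750 ng), though, so drying may not be the whole story. Poor binding is my next suspect. Bring the beads to room temperature, vortex thoroughly and slowly pipette 40 µL into a measured 50 µL of sample, since a short bead volume loses 320 bp fragments quickly. Mix at least ten times, bind for five minutes and let the liquid clear completely on the magnet. Weak ethanol also strips DNA, so make 80% fresh that day and wash on the magnet without disturbing the pellet.

Check the starting number too. NanoDrop readings of unpurified PCR include primers and nucleotides, and even Qubit counts adapter dimers that the cleanup is meant to remove. Use Qubit dsDNA HS at both ends and run the input on a TapeStation or Bioanalyzer. If it's mostly a peak at 120 to 150 bp, look upstream at RNA quality, input and adapter dilution.

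Before risking another library, clean two aliquots of spare library or 100 bp ladder, drying one for two minutes and one for ten. Save the supernatants and beads. Target-sized DNA in the supernatant means poor binding, while DNA in a second elution means incomplete elution. Expect roughly 60 to 80% recovery from a clean library. If both aliquots fail, borrow fresh beads, then try 0.9x, watching for dimers.

Your existing libraries may still be usable: 2 ng/µL at 320 bp is about 9.5 nM, enough for most sequencing facilities if the traces are clean.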